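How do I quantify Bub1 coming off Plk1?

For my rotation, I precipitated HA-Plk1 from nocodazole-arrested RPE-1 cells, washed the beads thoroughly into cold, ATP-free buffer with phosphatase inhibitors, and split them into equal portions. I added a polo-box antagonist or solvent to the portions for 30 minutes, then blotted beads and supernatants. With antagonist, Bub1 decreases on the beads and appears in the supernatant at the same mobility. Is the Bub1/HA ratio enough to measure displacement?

**Best answer:** Your antagonist first met Plk1 on washed beads, after the cells had finished priming Bub1. That makes the Bub1/HA ratio appropriate.

The worry with Cdk1-primed partners comes from dosing intact cells. There, Plk1 inhibition can reduce their recovery without competition, probably by turning down Cdk1. Not every lab finds this, so anyone dosing cells should check with an antagonist-resistant bait. On cold beads without ATP, that feedback cannot run, and your portions all began with the same phosphorylation. The released Bub1 keeping its mobility also fits simple displacement.

Go ahead and subtract local background from both bands, divide Bub1 by HA, and calculate:

Fraction displaced = 1 − (Bub1/HA with antagonist) / (Bub1/HA with solvent).

Use the solvent portion incubated for the same 30 minutes, which accounts for spontaneous release. Avoid saturated exposures, and repeat with independent lysates. Describe the result as displacement from preformed complexes, giving the time and temperature, because slow dissociation in the cold can limit how much comes off. You do not need a different partner or another cell line.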